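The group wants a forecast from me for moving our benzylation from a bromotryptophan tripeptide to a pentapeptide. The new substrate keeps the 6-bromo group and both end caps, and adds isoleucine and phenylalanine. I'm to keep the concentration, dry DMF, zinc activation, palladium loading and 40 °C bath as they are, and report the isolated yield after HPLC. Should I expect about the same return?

The reacting group is unchanged, but the molecule around it is becoming bigger and oilier. That can cut solubility sharply, and then the concentration I calculate is no longer the one the catalyst sees. The desired reaction probably slows enough for a destructive one to matter.

So the two extra residues could leave much of my peptide undissolved in DMF. If they do, I expect a much lower yield, with leftover bromide and a large debrominated peak. I might then tell everyone that five residues are too many for this chemistry, when the solvent was the likelier limit.

I'll test dissolution before promising anything. If DMF struggles, I'll move to anhydrous 3:2 DMF/DMSO and check again at the same concentration. The reaction tolerates DMSO, but I won't switch to it entirely, since mixtures from 3:1 to 3:2 appear to do better. Support for those ratios is limited, so I'll run both on a small scale with about six equivalents of benzyl iodide. My forecast will come from the product peak, integrated separately from bromide and debrominated peptide.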